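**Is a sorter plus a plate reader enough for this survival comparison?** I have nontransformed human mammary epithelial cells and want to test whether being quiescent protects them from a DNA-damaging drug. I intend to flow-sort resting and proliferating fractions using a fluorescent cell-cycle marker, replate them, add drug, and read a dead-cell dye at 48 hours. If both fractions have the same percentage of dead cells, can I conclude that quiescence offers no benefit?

**Best answer**

Each plate-reader value pools everything that happens in a well over two days, while the sort gate records a single moment beforehand. In between, stress rapidly moves cycling epithelial cells into CDK2-low quiescence. Expect anywhere from about a fifth to most of them to switch. Even a perfectly pure proliferating fraction can therefore spend the assay largely quiescent, and the switchers may be protected. Matching wells would not show that quiescence is useless.

You need each lineage's history:

1. Use cells expressing the CDK2 sensor DHB-mVenus and fluorescent H2B, and keep them subconfluent.
2. Take a frame every 12 minutes for 16–24 hours. Swap half the medium for 2× drug and carry on for roughly 48 hours.
3. Divide cytoplasmic by nuclear sensor intensity in every frame, including all those after dosing.
4. Assign lineages to already quiescent, converting or persistently cycling classes. A cycling cell has converted when its ratio goes under 0.6 with no mitosis, or its daughters remain at 0.5 or less from 3 hours after anaphase.
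5. Record death when H2B condenses without a division. A lineage survives until its final member dies. Make one Kaplan–Meier curve for each class. In these cells, the ones that keep cycling do worse than either other class.
6. Repeat the analysis on lineages alive at a fixed time after dosing, using their class at that time and only subsequent deaths. Early casualties never get to convert, which may make converting look better than it is. Attribute no advantage to conversion if it vanishes here.
7. Add p21 knockouts, which lack spontaneous quiescence, and compare them with wild type in drug and vehicle. They die substantially more under stress and rarely without it. This favors protection by quiescence, although p21 also regulates apoptosis.

Skip the sort and move the experiment to a live-cell microscope, with both genotypes on the same plate.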